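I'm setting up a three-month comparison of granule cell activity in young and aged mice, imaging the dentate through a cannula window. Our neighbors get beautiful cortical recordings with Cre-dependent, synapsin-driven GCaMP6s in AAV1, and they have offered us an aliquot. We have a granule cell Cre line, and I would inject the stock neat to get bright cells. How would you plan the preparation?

I would use GCaMP6f and put seizure risk ahead of brightness. Loading granule cells with GCaMP6s can make mice epileptic, even under synapsin, and success in cortex does not establish safety here. Attacks typically peak around the sixth to eighth week and then wane, escaping checks at either end.

First run a twelve-week dilution pilot with cannulas, selecting the smallest dose with readable transients. GCaMP6f appears far safer, but on limited data, so collect one to two days of EEG, EMG and video weekly in both age groups and GFP controls.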